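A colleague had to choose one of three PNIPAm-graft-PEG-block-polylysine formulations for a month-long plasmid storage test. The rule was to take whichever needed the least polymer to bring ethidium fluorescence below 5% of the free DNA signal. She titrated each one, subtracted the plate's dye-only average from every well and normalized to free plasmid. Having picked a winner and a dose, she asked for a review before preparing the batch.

The choice should wait, because the possible background error exceeds the 5% cutoff. Such copolymers can suppress ethidium emission by about a quarter even when DNA is absent. With hypothetical readings of 120 for dye and 420 for free plasmid, a formulation reading 120 appears to leave no signal. Against a true background of 90, it leaves 10% and fails. The three polymers may also quench unequally, so both the winner and the dose could change.

Repeat the titrations with a polymer-plus-dye blank for each candidate at each concentration, on the same plate and with the same buffer, incubation and heat treatment. Subtract each blank from its own sample, divide by the difference between free plasmid and dye alone, and multiply by 100. Check that the curves level off, then apply the selection rule again.

Do not patch the old spreadsheet with a flat 25%, which is a tentative figure. Even measured blanks give an approximate correction, so treat narrow passes cautiously and verify binding by gel retardation before committing the batch.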